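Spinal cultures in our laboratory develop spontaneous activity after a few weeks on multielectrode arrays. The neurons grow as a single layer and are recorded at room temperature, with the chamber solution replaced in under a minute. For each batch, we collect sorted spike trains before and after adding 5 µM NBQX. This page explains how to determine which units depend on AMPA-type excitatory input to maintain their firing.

Use the ordinary ten-minute application. Much longer waits can be necessary for cells deep in thick, cool slices, where a drug such as ZD7288 may take over an hour to block its target and early readings understate its effect. These cultures form a single layer in direct contact with the bath, so NBQX reaches its receptors promptly.

1. Let the array settle on the rig, then record ten minutes of stable baseline. Handling and cooling both alter activity, so start only after those changes have passed.

2. Calculate each unit's control rate from the final five baseline minutes. Check that this window includes several bursts if the culture is bursting, since a chance pause could otherwise distort the comparison.

3. Perfuse 5 µM NBQX for ten minutes. Hold temperature, flow and solvent concentration constant so that the drug is the only change.

4. Measure firing during minutes 5–10 of exposure. Bath exchange and receptor block should be established by then, and an extra hour would mainly add opportunity for drift.

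5. Divide the treated rate by the control rate. Classify values of 0.2 or below as inhibited, and retain the individual ratios so that smaller effects remain visible.

6. Give sister cultures vehicle on the same schedule. This reveals changes caused by solution switching or time on the rig.

7. Compare waveforms throughout, then wash out the drug and look for recovery. These checks help distinguish true inhibition from a unit that has disappeared from the recording.

8. Describe inhibited units as dependent on NBQX-sensitive excitation within the network. Do not assume that the remaining units are intrinsic pacemakers, because NMDA receptors and other inputs are still available to drive them.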